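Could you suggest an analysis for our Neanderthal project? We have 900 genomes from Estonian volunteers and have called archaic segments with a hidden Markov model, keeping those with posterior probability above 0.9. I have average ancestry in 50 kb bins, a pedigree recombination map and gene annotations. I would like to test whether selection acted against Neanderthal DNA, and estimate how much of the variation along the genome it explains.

First establish what your map resolves. With ancestry this old and scarce, expect weak agreement among callers at tens to hundreds of kilobases, and good agreement only above several megabases. Nine hundred genomes cannot restore segments missed in everyone.

Run two more callers, producing frequencies from mean posteriors and from several thresholds. Interpolate these and recombination onto one even grid, capping extreme rates. Apply the maximal overlap Haar wavelet transform to each chromosome, because your bins blend fine and broad variation.

At each scale, correlate coefficients between maps, weighting chromosomes by length and jackknifing over them. Let that comparison set your resolution, as there is no established general cutoff. Then correlate each map with recombination.

Selection against Neanderthal DNA predicts positive values. However, low recombination leaves longer, more detectable segments, which probably explains why some callers and thresholds yield negative fine-scale values. Do not read those as benefit.

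Where positive correlations survive every version and a gene-density check, report ρ² as a rough lower bound on selection's share of ancestry variance at that scale.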